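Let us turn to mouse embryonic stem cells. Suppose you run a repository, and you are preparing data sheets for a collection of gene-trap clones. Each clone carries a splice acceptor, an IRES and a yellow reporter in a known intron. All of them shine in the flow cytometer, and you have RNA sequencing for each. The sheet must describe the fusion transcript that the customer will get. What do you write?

You cannot copy the vector drawing, because a cell may shine after splicing to a hidden acceptor beside the reporter and losing the IRES. Searching for the intended junction finds only transcripts that agree with you. So search both orientations for the reporter's opening bases, which must survive, and require a reporter-matching mate. Walk backward until the cassette match ends. That spot should follow a cassette AG and meet a mouse splice donor, and it goes on your sheet. We know little about how often vectors do this, which is why you look.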